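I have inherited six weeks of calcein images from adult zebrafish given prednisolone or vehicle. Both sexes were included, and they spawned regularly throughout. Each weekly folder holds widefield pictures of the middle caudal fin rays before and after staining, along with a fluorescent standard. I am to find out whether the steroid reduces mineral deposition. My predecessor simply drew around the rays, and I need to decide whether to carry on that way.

Could skin be contributing? That happens where breeding tubercles cover bone, as on the lower jaw or male pectoral fins. Their dead caps bind up the measurement with skin turnover, because they take up calcein and are periodically shed. These are tail rays, away from those sites, so I have no caps to exclude, spawning or not.

I will keep the outlines, calculate (ray mean − background mean) / standard mean, and subtract each session's prestaining value. Then I can compare the treatments over time, treating weeks as repeated measurements of each fish.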